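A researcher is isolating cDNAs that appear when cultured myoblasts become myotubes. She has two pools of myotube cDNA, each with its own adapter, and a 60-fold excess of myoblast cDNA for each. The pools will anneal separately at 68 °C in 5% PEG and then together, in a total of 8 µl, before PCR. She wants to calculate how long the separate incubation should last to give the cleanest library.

Single strands disappear by pairing, so their concentration follows dC/dt = −kC², where k is the reassociation constant. Integration gives C = C₀/(1 + kC₀t). After a long first step t₁, abundant fragments all approach 1/(k₁t₁). This leveling is why a longer wait looks attractive.

However, exponential PCR requires hybrids with both adapters, made from those survivors during the second step t₂. The extent of that reaction depends on k₂Ct₂, which is approximately (k₂/k₁) × (t₂/t₁).

With unchanged buffer, k₂ equals k₁. Extending t₁ then leaves fewer strands and also pairs a smaller share of them. The equations suggest a smooth decline, but PCR has a practical detection floor, so beyond roughly 18 hours the library can disappear altogether. She must increase k₂, which PEG does by crowding the DNA.

She should hybridize separately for about 45 hours, combine without melting, and raise PEG to 15%. The required stock volume is V × (target − current)/(stock − target), or 2 µl of 55% stock for her 8 µl. Another 24 hours completes the hybridization. Without that addition, she should stop the first step near 8 hours.

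These times have narrow experimental support, so she should try short and long incubations at both PEG levels, checking for product and then for enrichment of a myotube marker.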